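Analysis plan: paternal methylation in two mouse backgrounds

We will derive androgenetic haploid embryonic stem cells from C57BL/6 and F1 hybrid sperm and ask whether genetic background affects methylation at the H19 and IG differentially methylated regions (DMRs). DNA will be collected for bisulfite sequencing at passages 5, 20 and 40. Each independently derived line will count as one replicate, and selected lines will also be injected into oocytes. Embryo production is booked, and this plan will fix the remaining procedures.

Each methylation value arises from the mark the sperm supplied and from whatever culture has since done to it. Conventional 2i strips imprints. Replacing its MEK inhibitor with a Src inhibitor, giving a2i, still allows gradual loss if serum remains, and this drift could pass for a strain effect. Both backgrounds will therefore leave serum early, on the same schedule.

1. All media will contain 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin. Cells will always grow on fibroblast feeders.
2. Zona-free blastocysts will be plated in DMEM with 15% fetal bovine serum and standard nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. This stage is needed because outgrowths begun without serum fail to passage, and omitting the inhibitors yields fewer lines.
3. After one or two passages, cultures will move permanently to serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. Haploid cells will be sorted regularly.
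4. Both DMRs will be reported separately for every line and time point. Global methylation will not serve as a proxy, since it can recover while imprints remain absent. Depleted lines will be reported and replaced for further work.
5. Any edited or single-cell clone will be retested, because good lines are still mixtures. Only clones highly methylated at both DMRs will go forward, and passage number alone will exclude none.
6. Pups will be delivered by caesarean section, since natural birth conceals the growth-retarded pups that signal imprint loss.

Support for this schedule comes from only a few mouse lines, followed to about passage 60, so our late samples will also check that it works here. We will not attribute stability to serum removal alone, because the basal medium and supplements change too. Rasgrf1 can still lose methylation and would need its own assay. Our conclusions will not extend to maternal imprints or feeder-free culture.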